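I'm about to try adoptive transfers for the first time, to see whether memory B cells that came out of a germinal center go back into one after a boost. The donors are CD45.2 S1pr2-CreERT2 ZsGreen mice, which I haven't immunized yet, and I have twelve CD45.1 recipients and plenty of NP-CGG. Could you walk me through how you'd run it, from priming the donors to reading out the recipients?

I'd transfer switched memory cells into carrier-primed hosts, which supply T cell help. Even with late tamoxifen, S1pr2-CreERT2 can label GC-independent memory, mostly unswitched, whose first GC entry would look like reentry. Gating out unswitched cells also loses GC-derived IgM memory, so limit conclusions accordingly. Including it takes a division reporter such as doxycycline-repressed H2B-mCherry, which GC-derived cells dilute.

- Prime donors intraperitoneally with 100 µg NP-CGG in alum. Allow at least two per recipient, since labeled memory is scarce.
- Gavage 2 to 4 mg tamoxifen on days 8, 10 and 12, then wait until week six or later.
- Four weeks before transfer, prime recipients with 50 µg unconjugated CGG in alum. Naive hosts offer less competition but also less help.
- Enrich donor splenic B cells by negative selection, then sort live B220+ ZsGreen+ CD38+ GL7- CD138- IgM- IgD- cells. Check purity, because contaminating GC cells undermine the conclusion.
- Inject 5,000 to 10,000 cells intravenously in 150 µl PBS. Practice tail veins beforehand.
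- Boost the next day with 50 µg NP-CGG in alum intraperitoneally. Use seven hosts for cells plus boost, three for cells alone, and two for boost alone.
- Harvest spleens ten days later. Count CD45.2+ CD45.1- ZsGreen+ cells with GC (Fas+ GL7+ CD38-low), plasma cell (CD138+) and memory phenotypes.

Expect few donor GC cells, since engraftment is low and many responders become plasma cells. Deplete CD45.1+ cells and acquire everything, saving an undepleted aliquot to confirm host GCs formed. Pilot one donor's yield first, and if cells are short, use fewer recipients. GC-independent labeling may be minor with NP-CGG, so check that donor's labeled memory for unmutated IgM cells.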